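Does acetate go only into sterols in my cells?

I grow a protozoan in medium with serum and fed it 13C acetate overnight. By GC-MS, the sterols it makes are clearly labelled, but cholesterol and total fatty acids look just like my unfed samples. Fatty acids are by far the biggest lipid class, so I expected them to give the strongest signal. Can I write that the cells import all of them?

Best answer: Not yet, because their abundance works against you. Scavenging can fill a pool without any extra synthesis, and the same label spread through ten times more carbon gives a tenth of the enrichment. That can vanish into natural 13C.

Divide an independent estimate of incorporated tracer carbon by pool carbon. If the answer is near your control scatter, repeat with [1-14C]acetate. Count fatty acid methyl esters and sterols after thin-layer separation, and divide each count by the medium's dpm per nmol of acetate. You may find similar amounts in both. Meanwhile, write "below detection".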